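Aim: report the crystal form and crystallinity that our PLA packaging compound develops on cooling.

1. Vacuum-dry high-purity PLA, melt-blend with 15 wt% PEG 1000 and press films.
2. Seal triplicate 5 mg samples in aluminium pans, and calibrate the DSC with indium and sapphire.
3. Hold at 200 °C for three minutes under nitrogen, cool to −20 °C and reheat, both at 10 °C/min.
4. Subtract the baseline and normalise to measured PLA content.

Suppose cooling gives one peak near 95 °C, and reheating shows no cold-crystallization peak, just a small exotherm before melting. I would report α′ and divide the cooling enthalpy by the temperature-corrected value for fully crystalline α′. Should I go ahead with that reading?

My first question is whether the cooling enthalpy captures all the crystallization. A peak roughly 20 °C wide passes in two minutes, which would be too brief for much of a neat PLA sample to crystallize. PEG speeds growth considerably, though, and the absence of cold crystallization suggests little was left unfinished. PEG 1000 itself crystallizes below about 40 °C, so it cannot contribute at 95 °C. Three minutes at 200 °C should erase melt memory, while drying and nitrogen limit degradation.

The form assignment is less secure. The familiar rule, α′ below about 100 °C and α above about 120 °C, comes from neat PLA. It reflects a competition between how quickly chains join the crystal and how quickly they settle into ordered packing. I estimate that 15% PEG lowers the glass transition by roughly 30 °C but the melting point by only a few degrees. Crystallization at 95 °C therefore happens about 65 °C above the glass transition, as it would near 125 °C in neat PLA. That comparison is crude, but it makes α or a mixture quite plausible, especially as rejected PEG further enriches the remaining melt.

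Does the small exotherm settle it? It fits conversion of α′ to α, but a minority of α′ could produce it, as could melting and recrystallization of thin α lamellae. The distinction matters because the reference enthalpy for α′ is roughly a quarter lower. Applying it to α could turn a true crystallinity of 40% into more than 50%, and temperature correction would not remove that error.

I would not report α′ yet, because I see a substantial risk of misassigning both form and crystallinity. My one addition would be wide-angle X-ray diffraction on a sample cooled identically and removed before reheating. I would choose the reference enthalpy from that pattern, reporting a range if the forms are mixed.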